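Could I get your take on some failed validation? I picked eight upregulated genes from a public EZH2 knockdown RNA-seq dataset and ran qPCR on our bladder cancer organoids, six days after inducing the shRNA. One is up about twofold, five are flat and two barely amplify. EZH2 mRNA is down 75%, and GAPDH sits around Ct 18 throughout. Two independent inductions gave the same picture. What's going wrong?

Most likely those genes aren't EZH2 targets in your organoids, since targets vary greatly between models. Alternatively, 75% knockdown for six days may have left too much H3K27me3. Blot for EZH2, H3K27me3 and total H3 against an induced control shRNA to distinguish these.

1. If the mark is strongly reduced, choose new candidates from bladder organoid or tumor H3K27me3 data, or your own RNA-seq. Monolayer targets such as Hox genes can keep the mark and stay silent in mouse lung tumoroids. Bladder may differ, which promoter ChIP-qPCR can check.
2. If it persists globally, extend induction to 10 to 14 days, refreshing the inducer every two days. Run 1 µM tazemetostat alongside, and switch hairpins if only the drug works.

Test the two weak assays on cDNA known to express those genes, to separate poor primers from silent genes. Your twofold hit may well be real, so confirm it with a second hairpin.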